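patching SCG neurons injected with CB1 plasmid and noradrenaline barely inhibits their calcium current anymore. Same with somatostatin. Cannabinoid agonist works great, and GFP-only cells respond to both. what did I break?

Probably nothing. Overexpressed CB1 is known to sequester Gi/o proteins in SCG neurons, leaving too few for alpha2-adrenergic and somatostatin receptors. Its constitutive activity can also inhibit the channels tonically, masking further inhibition.

1. Compare basal facilitation with GFP cells using a 50 ms prepulse to +80 mV. A raised ratio indicates tonic inhibition, though sequestration can coexist with it.
2. Inject five- to tenfold less plasmid, aiming for roughly 5 to 10 ng/µl, or record earlier. This should help with both.
3. If you need high expression, coexpress G alpha o with beta and gamma subunits. Rescue supports sequestration, but balance them, since excess alpha mops up beta-gamma. Include cells given the subunits without CB1, because extra G protein can change the responses by itself.

Don't count on rimonabant for rescue. It relieves tonic inhibition but can keep G proteins trapped on inactive CB1.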